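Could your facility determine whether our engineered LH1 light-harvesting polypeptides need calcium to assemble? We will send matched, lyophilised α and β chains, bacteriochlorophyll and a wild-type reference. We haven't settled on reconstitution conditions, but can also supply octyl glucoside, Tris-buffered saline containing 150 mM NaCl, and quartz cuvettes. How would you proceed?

Whichever medium we choose will be hugely more concentrated than your protein, and delicate associations can yield to such an excess. In mass spectrometry, for instance, buffer ions can open up a disordered protein by masking attractions between its charged regions.

Your saline could suppress assembly, though how salt does this to LH1 is unknown. A marginal construct can lose all calcium-free assembly near 0.06 M ionic strength, making calcium look obligatory while wild type carries on normally.

We would therefore stay around 0.02 M or lower, with 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL and no saline. After adding pigment and diluting the detergent to about 0.64%, we would chill halves with and without 5 mM CaCl₂, then compare LH1 relative to free pigment.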